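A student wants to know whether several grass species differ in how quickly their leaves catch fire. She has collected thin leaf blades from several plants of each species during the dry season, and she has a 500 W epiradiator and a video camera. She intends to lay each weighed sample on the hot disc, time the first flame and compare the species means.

Reduce the heating by holding the samples on 2-mm wire mesh about 1 cm above the disc.

**1. Why should the leaves stay off the disc?**

Thin blades heat so fast on contact that they can ignite as they land. Every species then scores almost zero. Extra replicates or faster filming are unlikely to help, because ignition takes no longer than placing the sample.

**2. How should she run the test?**

She should use a thermocouple to check for 370–400 °C at the empty mesh, with a steady vertical airflow of 0.1 m/s. She then loads 0.2 g of 2-cm segments, films at 25 frames per second and divides the frames between placement and first flame by 25. Delays of roughly 1–4 s are a reasonable expectation.

**3. How can she tell whether these settings suit her apparatus?**

The evidence for them is limited, so she should pilot her extremes. The driest, thinnest leaves must take clearly longer to ignite than to place, and the wettest, thickest must still flame. She raises the mesh for instant ignition, lowers it for smouldering, and then keeps it fixed.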